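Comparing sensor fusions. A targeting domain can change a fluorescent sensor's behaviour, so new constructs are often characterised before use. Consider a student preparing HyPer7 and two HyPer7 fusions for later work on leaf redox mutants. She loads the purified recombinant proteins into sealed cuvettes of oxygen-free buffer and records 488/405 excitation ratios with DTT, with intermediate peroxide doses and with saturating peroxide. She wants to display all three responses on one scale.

Each protein should be normalised to its own endpoints. Take Rmin from its settled DTT reading and Rmax from saturating peroxide, then calculate 100 × (R − Rmin)/(Rmax − Rmin) for each ratio R.

In living plants with disturbed redox balance, DTT can oxidise HyPer7, probably by stimulating peroxide production, so its effect there must be checked against a mock treatment. These cuvettes hold only purified protein in oxygen-free buffer, with no tissue to produce peroxide. DTT acts simply as a reductant, and the standard calibration needs no modification.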